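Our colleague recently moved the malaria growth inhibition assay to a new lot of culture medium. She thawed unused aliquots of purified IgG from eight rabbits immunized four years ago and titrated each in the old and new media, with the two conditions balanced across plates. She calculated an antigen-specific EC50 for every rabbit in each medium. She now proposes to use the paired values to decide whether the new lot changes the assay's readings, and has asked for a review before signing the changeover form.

Her design is sound, and she should go ahead. Stored IgG becomes a doubtful benchmark when it stands in for a comparator vaccine against newly immunized animals. Antibody potency can vary between cohorts even after normalization to specific IgG, so that situation calls for a fresh comparator group.

Here, the same rabbits supply both sides of the comparison. Whatever was particular to their cohort is present in both media, and the aliquots share their storage history. Immunizing more rabbits would answer nothing that these samples cannot.

For each rabbit, she should subtract the log EC50 in the old medium from that in the new. The confidence interval is the mean difference plus or minus t × SD/√8, where SD is the standard deviation of the differences and t is Student's critical value with seven degrees of freedom. Back-transforming gives the geometric mean ratio and its limits. She can accept the lot if the whole interval lies within the lab's prespecified margin. A nonsignificant difference alone would not show that the lots are interchangeable.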